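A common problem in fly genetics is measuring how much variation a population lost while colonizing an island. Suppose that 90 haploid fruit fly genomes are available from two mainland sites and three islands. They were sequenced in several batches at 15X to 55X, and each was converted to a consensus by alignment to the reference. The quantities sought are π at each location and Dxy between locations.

Low depth can imitate a founder effect, because it makes genomes resemble the reference and one another. Restricting analysis to universally called sites is a poor remedy. Missing calls concentrate where sequences differ, so the surviving alignment is reference-like and may lack most of the polymorphism.

Depth is better controlled through sample choice. After masking each genome individually, define

d = differences / sites called in both genomes,

with invariant sites in the denominator. Against each genome's depth, plot its d to the reference and its mean d to a fixed panel about equally related to all five populations. Admit genomes beyond the start of the plateau, accepting their gaps. This threshold has not been shown to transfer between datasets and must be located afresh.

For each chromosome arm, mean d within a location gives π, and mean d between locations gives Dxy. Confirm that any residual depth trend is small relative to the island effect.

An island with fewer than two admitted genomes receives only a ratio: its π over that of depth-matched genomes from one well-sampled mainland site, across the same regions.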